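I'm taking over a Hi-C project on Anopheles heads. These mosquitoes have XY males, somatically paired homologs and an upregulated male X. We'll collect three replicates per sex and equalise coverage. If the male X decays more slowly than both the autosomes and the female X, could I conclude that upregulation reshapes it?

The chromosome I'm interested in differs from every control in a second way: it has nothing lying alongside it. Take away a physical partner and what remains may settle into a different shape, which no adjustment of counts will reverse.

In a fruit fly model, unpairing alone flattens contact decay, probably by leaving the fibre more flexible. For mosquitoes that's only a suspicion, but it points the same way as our hypothesis, so I could credit upregulation with an effect of being single.

I could claim different folding, then, but naming its cause requires a pairing control. I'll simulate tethered homologs and separated, refolded copies with identical chromatin states, using mosquito pairing estimates where available. I'll also split the simulated and measured curves by state. A shift that includes inactive chromatin would fit lost pairing, while an extra shift in active chromatin would support a contribution from activity.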